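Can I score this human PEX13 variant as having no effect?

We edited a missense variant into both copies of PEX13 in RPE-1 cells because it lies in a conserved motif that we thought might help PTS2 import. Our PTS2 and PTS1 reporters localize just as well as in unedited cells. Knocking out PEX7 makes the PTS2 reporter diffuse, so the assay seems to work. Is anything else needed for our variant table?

You need to repeat the comparison with less PEX7. Your knockout shows that the reporter needs this carrier, but not how much is spare. Cells with a surplus may strand some on each round and still deliver cargo normally.

Titrate a PEX7 knockdown in both lines, choosing a level at which unedited cells still import well. Confirm by immunoblot that the lines retain similar amounts. About a tenth of normal is a starting guess, but it comes from thin evidence in yeast, so let your control line set the dose.

Measure each reporter's peroxisomal signal divided by its cytosolic signal, with and without knockdown. If the variant falls behind only for PTS2 after knockdown, list it as impairing import when PEX7 is limiting. If both reporters fail, suspect a broader problem.

Also fractionate untreated cells and compare organelle-associated PEX7 with the total. An excess in the variant suggests that the carrier is failing to return, although pelleting does not prove it is inside. Meanwhile, enter "no defect detected at native PEX7 levels."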